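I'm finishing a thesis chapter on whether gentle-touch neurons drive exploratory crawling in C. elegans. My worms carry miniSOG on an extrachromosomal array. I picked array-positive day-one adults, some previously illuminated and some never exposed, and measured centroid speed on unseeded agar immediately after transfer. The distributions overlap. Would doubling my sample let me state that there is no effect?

More animals won't help if both groups are already impaired, and touch-neuron miniSOG can cause that without activation. The evidence is mixed, so find out for your array. Pick array-positive and array-negative siblings and keep both dark. Switch to hermaphrodites on seeded plates, since the phenotype fades off food. Let them rest for 30 minutes, then record for 15 without disturbance, alongside mec-4 mutants as a slow reference. Subtract the negatives' mean speed from the positives'. A clear deficit means your overlap cannot show that the neurons are unnecessary.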